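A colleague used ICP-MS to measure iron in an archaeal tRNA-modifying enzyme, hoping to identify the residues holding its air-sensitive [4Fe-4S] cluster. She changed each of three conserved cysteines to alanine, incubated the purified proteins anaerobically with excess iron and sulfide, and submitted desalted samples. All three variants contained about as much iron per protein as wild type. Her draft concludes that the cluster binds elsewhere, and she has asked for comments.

The conclusion is premature because every sample was measured after reconstitution. A site missing one of its three cysteines can still load almost fully, probably because abundant iron and sulfide compensate for weak binding. ICP-MS then counts the restored iron without revealing how easily it was lost.

She should purify the proteins again with matched air exposure and take aliquots before adding any iron. For each, she should divide the variant's iron per protein by the wild type's, then repeat that calculation after identical reconstitution and desalting. A deficit that disappears on reconstitution points to a weakened site.

She also needs the three double variants and the triple, checked for folding. Progressive loss of iron and activity would support the ligand assignments, even if singles keep around two-thirds of their activity. The reconstituted triple estimates adventitious iron, while sulfide analysis and EPR are needed to establish cluster type.

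Such tolerance is documented in few proteins, so these paired measurements are her test of whether it applies here.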